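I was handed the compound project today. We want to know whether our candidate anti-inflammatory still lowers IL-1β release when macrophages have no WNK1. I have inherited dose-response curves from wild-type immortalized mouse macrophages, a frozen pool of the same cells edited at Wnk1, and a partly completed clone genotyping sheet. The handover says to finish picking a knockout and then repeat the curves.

Before planning doses, I need nulls that survive. These cells have working NLRP3, which WNK1 restrains, so cloning will probably select against complete knockouts. Removing NLRP3, ASC or caspase-1 should make about a fifth of clones null, but would erase my readout. I will therefore get immortalized floxed Wnk1 CreERT2 macrophages, expand them first, add 4-hydroxytamoxifen for 48 hours, and run the curves immediately beside treated controls, without cloning. The selection is not firmly established, so I will blot for WNK1 on assay day and again after several passages.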